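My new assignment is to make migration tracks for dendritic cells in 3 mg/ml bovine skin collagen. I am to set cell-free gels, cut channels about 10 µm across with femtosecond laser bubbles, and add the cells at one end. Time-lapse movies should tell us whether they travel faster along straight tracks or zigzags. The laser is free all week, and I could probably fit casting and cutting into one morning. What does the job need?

The thing that stands out is that my gel would be barely set when the laser reached it. In rat-tail collagen I at 4 mg/ml, channels this small shut with the collapsing bubbles if they are cut right after gelation, while those cut a day later remain open. That has not been established for bovine collagen at my concentration, so I have to decide on cost.

Here the cost is almost nothing. There are no cells inside the gel to suffer from a delay, and nobody is competing for the laser. Comparing fresh and day-old gels would be worthwhile if I needed a same-day protocol, but I don't.

I will therefore cast on Tuesday, keep the gels under sterile buffer, and cut on Wednesday once 24 hours have passed. I will set the dose on a spare gel of the same age, at the depth of the real tracks. When the bubbles have gone, I will image by confocal reflectance, run 0.5 µm fluorescent beads through, and add dendritic cells to the tracks that carry them.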